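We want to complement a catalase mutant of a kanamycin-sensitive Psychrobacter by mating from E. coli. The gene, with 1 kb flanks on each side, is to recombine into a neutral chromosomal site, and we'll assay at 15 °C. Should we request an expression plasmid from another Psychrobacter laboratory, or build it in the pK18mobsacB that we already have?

Taking a stock vector into an unusual host raises the question of whether the host can copy it. That matters whenever a gene must persist on a free plasmid, because uncopied DNA disappears as cells divide. It is probably why even pBBR1MCS-2 fails in some Psychrobacter strains. Results vary between laboratories, so for plasmid-borne work you would start with a native-replicon shuttle and test it empty.

Your gene, however, is going into the chromosome, and will be copied with it. You actually want a backbone that can't replicate, so that resistance selects for integration.

Use pK18mobsacB, with no added replicon, and check that the empty vector gives no resistant colonies, since ColE1-type origins like its own can replicate in at least one Psychrobacter strain. Select first crossovers on kanamycin, counterselect on sucrose, and confirm both junctions by PCR as usual before measuring catalase.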